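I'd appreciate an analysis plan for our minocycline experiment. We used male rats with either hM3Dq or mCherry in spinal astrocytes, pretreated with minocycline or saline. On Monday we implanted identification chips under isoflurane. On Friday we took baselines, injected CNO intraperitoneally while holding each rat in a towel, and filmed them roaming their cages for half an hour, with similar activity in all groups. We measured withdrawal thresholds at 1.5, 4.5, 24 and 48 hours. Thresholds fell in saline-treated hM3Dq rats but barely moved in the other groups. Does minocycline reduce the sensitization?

It looks that way, and a standard factorial analysis will tell you how firmly. The circumstance that would worry me is anesthesia covering the first minutes after CNO. Sensory traffic from touch and movement at that stage seems necessary for nociceptive synapses to strengthen, so an anesthetized group can look protected when sensitization was simply never triggered.

That did not happen here. The isoflurane was on Monday, and on Friday every group was moving normally as the CNO took effect. Your saline-treated hM3Dq rats also show that induction worked. You can analyze the data you have.

1. Confirm vector expression and placement, applying the same exclusion criteria to all groups without reference to their thresholds.
2. Calculate each rat's change from its own baseline at each time. If you used logarithmically spaced filaments, work with log thresholds.
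3. Within each pretreatment, subtract the mean mCherry change from the mean hM3Dq change. This estimates the astrocyte-driven effect while allowing for any effects of CNO or minocycline alone.
4. Subtract the saline estimate from the minocycline estimate. Because sensitization is a fall in threshold, a positive difference means that minocycline reduced it.
5. Fit a mixed model with vector, pretreatment, time and their interactions, and a random intercept for each rat. Obtain a confidence interval for the contrast in step 4, adjusting for multiple time points. A significant effect in one group and a nonsignificant effect in another is not sufficient.
6. Plot individual animals across the full time course. Expect the groups to converge by about two days as the sensitization wears off.

If the interval excludes zero in the positive direction, report that minocycline reduced astrocyte-driven mechanical hypersensitivity in male rats. That would be consistent with a role for microglia, although minocycline is not selective enough to establish one by itself.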